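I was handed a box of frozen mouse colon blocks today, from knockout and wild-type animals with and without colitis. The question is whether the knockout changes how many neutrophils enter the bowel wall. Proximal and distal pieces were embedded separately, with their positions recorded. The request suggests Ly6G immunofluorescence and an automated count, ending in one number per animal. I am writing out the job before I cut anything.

My first concern is which cells that antibody will label. Ly6G is strongly expressed by normal distal colonocytes, with little or none in proximal epithelium. A total positive count might be mostly lining cells, and a genotype that ulcerates less could appear more infiltrated. I cannot subtract the healthy value, since that epithelial population can grow or vanish in disease. An isotype control cannot correct for real expression either.

So I need separate evidence that a cell is a neutrophil and that it is not epithelial. I will stain for neutrophil elastase, E-cadherin and DAPI. Myeloperoxidase is my fallback, though it picks up some monocytes. I will not depend on S100A8 or lipocalin-2, which inflamed epithelium can make.

I will begin with healthy proximal, healthy distal and colitic test sections, adding Ly6G in a spare channel. The epithelial pattern is known mainly from small groups of female BALB/c mice, so I want to see it with our strain, clone and fixation. For the main run, I will match distance from the anus across animals.

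The script must mark E-cadherin-positive cells first and accept only the remaining elastase-positive cells. I will check a sample for lobed or ring-shaped nuclei. Neutrophils lodged in the epithelium or in crypt abscesses need manual scoring, because their signals overlap with those of their neighbours. If Ly6G ends up being my only usable stain, the script gets only lamina propria and submucosa.

Each animal's number will be its total neutrophils divided by the total length of muscularis mucosae examined, since oedema would distort an area denominator.

This procedure has not been benchmarked, so I will inspect the overlays. Healthy wild-type distal tissue should be close to zero, and unbroken rows of counted cells would suggest that colonocytes have slipped through. Any figure showing rows of Ly6G staining will identify them as distal colonocytes.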